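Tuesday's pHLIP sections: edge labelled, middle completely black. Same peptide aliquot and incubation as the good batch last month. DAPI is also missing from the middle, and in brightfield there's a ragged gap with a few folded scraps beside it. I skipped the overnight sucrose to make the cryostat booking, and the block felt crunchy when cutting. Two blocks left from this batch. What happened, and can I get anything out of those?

The middle has almost certainly torn out of the section. With DAPI missing too and scraps beside a ragged gap, there is no tissue there to label, so I wouldn't suspect the pHLIP. The likeliest cause is ice damage from skipping the sucrose, since unprotected tissue freezes hard and brittle. A block that was too cold or a dull blade would make it worse, as would a necrotic core, which crumbles easily.

The other two blocks are worth trying. Let one sit in the cryostat for 30 minutes at about -15 to -18 °C, fit a fresh blade, and cut slowly at 16 to 20 µm onto charged slides. Briefly warming the face with a gloved thumb before each cut often helps. Check the first sections in brightfield straight away. If the OCT shatters too, go a little warmer, and if a tear stays at the same blade position, move the blade along. If only the tissue crumbles, it is probably ice damage or necrosis, and tape transfer is your best chance of holding it together. If the middle is intact now but missing after staining, it is washing off, so dry the slides for an hour in the dark and mount directly in DAPI mountant.

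If the first block still won't cut, and the samples were fixed, thaw the second in cold PBS to remove the OCT. Put the tissue in 15% sucrose until it sinks, then 30% overnight at 4 °C, protected from light. Give it 30 minutes in OCT and refreeze quickly in isopentane on dry ice. This can improve the cutting, but it won't repair existing ice holes.

You may well get a usable picture of edge versus centre, but I wouldn't compare intensities with last month's batch, especially at a different thickness. Start a replacement batch if you need numbers. Next time, freeze the day before your booking, as finished blocks keep well sealed at -80 °C.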